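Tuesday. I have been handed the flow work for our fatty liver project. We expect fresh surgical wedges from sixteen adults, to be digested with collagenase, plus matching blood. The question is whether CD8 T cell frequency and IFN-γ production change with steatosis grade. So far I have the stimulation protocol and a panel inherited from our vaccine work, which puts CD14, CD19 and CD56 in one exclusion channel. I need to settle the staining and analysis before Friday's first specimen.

The biggest change I need is to move CD14 onto its own detector, with little spillover spread. Liver CD8 T cells can carry it, apparently acquired from myeloid cells, and those cells are unusually strong cytokine producers. Excluding them might cost around a tenth of the population, or approaching half in some donors. That uneven loss could create or conceal a trend with steatosis.

I will dump only CD19 and perhaps CD66b. CD56-positive T cells belong in my total. HLA-DR, CD36, TLR2 and TLR4 are no use as replacements, since the same T cells carry them.

I will block Fc receptors and use an Fc-silenced recombinant CD14 antibody. My gates will run through lymphocyte scatter, strict singlets, live, CD45-positive, dump-negative, CD3-positive and CD8-positive, with CD4 excluded if there is room. Scatter and CD3 will deal with monocytes. Only then will I plot CD14 against a fluorescence-minus-one control, reporting the total and both subsets.

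Could doublets fool me? I will check that the positive events match other CD8 cells in size, CD45 and T-cell receptor staining, and request imaging cytometry time. The matching blood should have very few. Missing CD14 RNA would settle nothing, as borrowed protein needs no transcript.

For each donor, I will measure the CD14-positive fraction, f, in freshly stained cells, because culture with myeloid cells or bacterial products can inflate it. With IFN-γ-positive proportions p in that subset and q in the remainder, the total response is fp + (1 − f)q. Dumping CD14 would lose fraction f of my cells and understate the response by f(p − q). I will show unstimulated values too, since subtraction hides constitutive production.

Labs disagree on how common these cells are, for unknown reasons, and some CD14 could transfer during processing. I will rely on our own f values and log age, dissociation method and any freezing.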